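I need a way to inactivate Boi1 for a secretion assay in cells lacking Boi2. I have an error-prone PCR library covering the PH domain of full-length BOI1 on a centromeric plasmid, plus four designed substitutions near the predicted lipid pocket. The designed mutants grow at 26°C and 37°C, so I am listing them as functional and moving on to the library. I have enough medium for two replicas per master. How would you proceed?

Put one replica at 26°C and the other at 35°C. Boi1 pocket-region mutants can fail at 35°C while growing fairly well at 37°C, possibly because the hotter cells make more PI(4,5)P2. Score on day two and keep colonies that grow only on the cool plate. This choice matters most, since anything missed now never reaches retesting. Add a 37°C replica if you find more medium.

Hold off on calling your four substitutions functional, because one might already be the allele you need. Record their growth at the two tested temperatures and mark the interval as untested. Spot all four, your library hits, and wild type at 26, 30, 35, and 37°C, confirming what the incubators really read. Reproduce any rebound, then run your assay wherever that allele grows least.

To explore a rebound, compare overexpression of the PI(4,5)P2-producing kinase Mss4 with empty vector at the restrictive temperature. Improved growth would support lipid compensation without proving it.

My preference for 35°C comes from a handful of related alleles in one background, so let your own series decide, and redo it if you change the construct.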